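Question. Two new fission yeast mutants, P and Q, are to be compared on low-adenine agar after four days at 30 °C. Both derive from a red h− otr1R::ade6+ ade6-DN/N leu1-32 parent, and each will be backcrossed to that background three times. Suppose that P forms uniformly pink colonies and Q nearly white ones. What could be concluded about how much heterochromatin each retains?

Model answer. The comparison converts a downstream product into a quantity of chromatin, with no sample known to represent total loss. Since other genes also influence such products, an intermediate value may already be the null value, and a more extreme one may reflect a different process.

Here P could lack H3K9 methylation entirely while Q retains plenty. Q might have silenced the pigment gene ade5, or have a chaperone or transcription defect, which can whiten colonies by an unknown mechanism. Calling Q the stronger mutant could reverse the truth, so no ranking follows.

The key fact is that the colour of complete loss can depend on the endogenous ade6 allele: clr4∆ is nearly white with ade6-m210, but can be distinctly pink with ade6-DN/N. As reports are not unanimous, plate a same-allele clr4∆ beside P, Q and the parent. If P matches it, P is the better candidate for complete loss. Use RT-qPCR to learn whether Q expresses the reporter at all. Then rank them by H3K9me2 ChIP at dg and tlh, relative to act1, requiring background at both for complete loss.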